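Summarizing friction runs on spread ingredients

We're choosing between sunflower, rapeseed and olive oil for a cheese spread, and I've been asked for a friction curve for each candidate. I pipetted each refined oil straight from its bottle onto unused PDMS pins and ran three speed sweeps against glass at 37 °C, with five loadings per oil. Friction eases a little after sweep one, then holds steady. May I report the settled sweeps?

Best answer: Yes. Settled sweeps become misleading when the sample is an emulsion, where sliding may release droplet fat as a slippery coating and first sweeps of fresh portions best represent the food. You loaded neat oil, which is already one continuous liquid and has no droplets to break. The early decline is most plausibly the unused pins bedding in. Discard sweep one as usual, average the remaining two within each loading, and give the mean and standard deviation over your five loadings. Revisit the choice when you test the finished spread.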